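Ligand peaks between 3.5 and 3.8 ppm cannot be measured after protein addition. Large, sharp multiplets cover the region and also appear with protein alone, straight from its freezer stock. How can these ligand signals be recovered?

The likely culprit is glycerol from the freezer stock, which gives multiplets at about 3.55, 3.65 and 3.78 ppm. Even 1% is about 140 mM. A spectrum of the storage buffer will confirm it.

Exchange the protein into your NMR buffer using two successive desalting columns, or four to five tenfold dilution and concentration cycles. Rinse centrifugal filters thoroughly first, because their membranes often carry glycerol. Use phosphate or a deuterated buffer, since Tris and HEPES also obscure this region. Then recheck the protein concentration and its spectrum before adding ligand.

If the protein needs glycerol, exchange into glycerol-d8. A relaxation filter won't help, and subtracting such large peaks is unreliable.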